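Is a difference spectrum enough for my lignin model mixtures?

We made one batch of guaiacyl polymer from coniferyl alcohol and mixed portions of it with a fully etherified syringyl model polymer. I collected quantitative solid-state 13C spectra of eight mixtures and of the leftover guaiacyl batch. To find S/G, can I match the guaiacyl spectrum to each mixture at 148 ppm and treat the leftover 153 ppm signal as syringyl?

Yes. The known problem arises when a softwood template is applied to hardwood, where its unmatched 153 ppm shoulder probably removes real S and can cut ratios by about half. Your template is the actual G component of every mixture, so there is no such mismatch.

Scale and subtract as planned, then divide the remaining 153 ppm area by the scaled template's full carbon 3 and 4 area. Performance varies among laboratories, so look for negative dips in the difference spectra and compare the answers with your weighed compositions.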